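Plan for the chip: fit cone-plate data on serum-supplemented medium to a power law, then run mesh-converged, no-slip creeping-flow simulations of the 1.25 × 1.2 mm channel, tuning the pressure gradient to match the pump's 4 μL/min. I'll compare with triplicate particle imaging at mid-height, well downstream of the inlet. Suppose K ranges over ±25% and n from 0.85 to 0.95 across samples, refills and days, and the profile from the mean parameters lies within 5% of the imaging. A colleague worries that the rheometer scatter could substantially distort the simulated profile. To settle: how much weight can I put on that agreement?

Let's follow each fitted parameter through to the velocity. In creeping flow of a power-law fluid, K multiplies the stress everywhere by the same factor. Because we tune the pressure gradient to deliver 4 μL/min, a 25% change in K changes that gradient by 25% and leaves the velocity field untouched. The mean speed is fixed by flow rate over area, about 44 μm/s, and the Reynolds number is roughly 0.05, so neglecting inertia is fine.

That leaves n, which does change the shape. We can size the effect using a round pipe as a rough stand-in for our nearly square duct. The ratio of peak to mean velocity is (3n + 1)/(n + 1), giving 1.92 at n = 0.85, 1.95 at 0.90 and 1.97 at 0.95. That's about ±1.5% around the middle, and the duct should behave similarly. To move the peak by 5%, we'd need n down near 0.7, well outside the scatter.

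We might also ask whether the shear thinning is real, since serum proteins can form a film at the rheometer's air interface and inflate low-shear readings. Our channel's wall shear rate is only roughly 0.3 per second, where cone-plate data on watery media are weak. But even a Newtonian fluid gives a ratio of 2.00, only about 3% above our fit, so this barely affects the profile either.

We can therefore trust the agreement as confirmation that the simulation captures the developed mid-height velocity profile to about 5%. The rheometer scatter cannot substantially distort it, and runs at n = 0.85 and 0.95 would show your colleague that directly. The same insensitivity means the match doesn't validate K or establish shear thinning, so any pressure drop or wall shear stress we report still carries the viscosity uncertainty of roughly 25% or more.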